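The program SKA2 is meant to find genetic differences between bacterial isolates. To suppress errors, it ignores short sequences read fewer than five times. With shallow sequencing, many real sequences are equally scarce, so true differences disappear and isolates look too alike. A threshold suited to one kind of data can erase the signal in another.

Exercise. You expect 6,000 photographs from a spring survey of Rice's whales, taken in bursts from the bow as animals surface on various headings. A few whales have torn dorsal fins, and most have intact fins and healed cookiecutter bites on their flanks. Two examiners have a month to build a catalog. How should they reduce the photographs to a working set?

Solution. Any reduction sets a threshold, and a borrowed one may mistake unusual evidence for noise. The customary demand for a broadside, complete fin would act like the five-read minimum, with angled scar photographs as the real sequences lost. The error runs the other way, however: missed matches make one whale look like several.

Bite scars are depressions, and field experience suggests that oblique views can reveal them better, probably by shading. So keep readable frames at every angle and distance. Group them by surfacing and individual, then select the best of each body region from each side and angle. Grade body marks by adding focus (1, 4 or 9) to contrast (1, 3 or 9), lower being better. Add angle (1, 2 or 9) and fin visibility (1 or 8) only for a separate fin grade.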